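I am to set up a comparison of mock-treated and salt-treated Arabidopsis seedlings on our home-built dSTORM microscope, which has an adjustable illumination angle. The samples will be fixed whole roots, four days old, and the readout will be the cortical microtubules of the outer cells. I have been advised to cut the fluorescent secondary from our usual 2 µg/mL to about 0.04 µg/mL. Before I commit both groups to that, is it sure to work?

No, it is not certain, but it is the right starting point. Dilute labeling works in these roots, where excess fluorescent secondary raises background and worsens localization. That holds on our instrument too, since any localization microscope needs many photons over little background. The claim that 1-10 µg/mL can wipe out recognizable filaments rests on bench experience, with no matched comparison behind it. Results also vary from lab to lab, so I will build a comparison into the first run.

Here is what I will do with the fixed, permeabilized roots.

1. I will reduce autofluorescence with 1 mg/mL NaBH4 for 20 minutes.
2. I will block for 3 hours in 3% BSA with 50 mM glycine.
3. I will apply the primary at 1.0 µg/mL overnight at 4°C, then wash.
4. I will split the mock roots among 0.04, 0.1 and 2 µg/mL Alexa Fluor 647 F(ab')2 secondary for 3 hours at 37°C. This step matters most.
5. I will wash five times, postfix, and mount in oxygen-scavenging buffer with 1% β-mercaptoethanol.
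6. I will illuminate just below the critical angle and compare precision and filament continuity.

It is tempting to keep our recipe and rely on the adjustable beam. That angle does beat epi-illumination, but it does not rescue standard labeling by itself. I will also keep the roots whole, because freeze shattering improves estimated resolution while disrupting the microtubules I want to compare.

The starting amount suits a fragment carrying about 4.5 dyes, and the optimum depends on the conjugate. I won't dilute past the point where filaments stay continuous, since practical experience is that they then come out incomplete.

I expect about 0.04 µg/mL to win, at roughly 40 nm estimated resolution. Whichever concentration gives the best precision with continuous filaments is the one I will use for both groups.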